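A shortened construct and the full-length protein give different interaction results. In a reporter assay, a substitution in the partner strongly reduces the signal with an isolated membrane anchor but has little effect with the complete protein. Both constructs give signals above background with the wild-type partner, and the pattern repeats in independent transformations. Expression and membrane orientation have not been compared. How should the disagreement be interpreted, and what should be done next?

My best guess is that the substitution weakens a contact with the anchor, while the complete protein compensates through additional contacts or saturates the reporter. A full-length signal can persist even when recruitment in native cells is largely lost. However, the isolated anchor may be poorly expressed or inserted differently, which could exaggerate the effect. Repeatability doesn't separate these explanations, so don't yet conclude that the residue is either essential or irrelevant.

First, blot membrane fractions for both constructs and both partner versions, and check orientation by protease accessibility or a topology reporter. If the anchor behaves abnormally, restore some native flanking residues and retest.

If those checks pass, measure all four pairs quantitatively at progressively lower expression. A full-length defect that emerges supports masking. If none appears, add domains back to the anchor to find what compensates. Either way, let full-length function and recruitment in native cells decide whether the contact matters. Put the substitution at the native locus, then image the protein if it localises to a visible site, or use co-immunoprecipitation.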